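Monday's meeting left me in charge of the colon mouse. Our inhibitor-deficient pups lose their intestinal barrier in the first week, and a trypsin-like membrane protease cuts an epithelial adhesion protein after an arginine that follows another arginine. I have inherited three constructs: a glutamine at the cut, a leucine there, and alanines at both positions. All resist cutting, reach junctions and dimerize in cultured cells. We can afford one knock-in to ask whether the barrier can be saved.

I'm choosing the lone glutamine. It should remove most excess cleavage, which I'll verify in inhibitor-deficient colon. The double alanine offers little more and could wreck the barrier as deletion would, despite those reassuring cell results.

That expectation rests on one protein, so my budget must cover wild types, adhesion protein knockouts and protease knockouts. I'll compare their survival, sections and gut permeability with those of homozygotes that retain the inhibitor. Tracking the protease knockout would suggest that normal cutting is needed. Tracking the adhesion protein knockout would make my line unfit for testing rescue.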